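Empty-vector controls regain methylation in cultured marrow rescue experiments

When testing whether a transgene restores DNA methylation in mutant mouse marrow, it is unsafe to credit every gain over fresh marrow to the transgene. After two weeks of cytokine culture with empty vector alone, Dnmt3a R878H/+ and Dnmt3b-null cells have more methylation at their hypomethylated regions than fresh mutant marrow. Both genotypes retain functional DNMT3A, whereas Dnmt3a-null controls barely move. This drift can make an inactive construct look like a partial rescue, and it narrows the window for measuring a real one.

Judge rescue against a time-matched empty-vector control. Transduce lineage-depleted cells in parallel with empty vector, your candidate, and wild-type DNMT3A1 as a positive control. Culture them identically, sort transduced cells on the same day, and bisulfite-sequence them. Define hypomethylated regions from fresh mutant versus wild-type marrow, then score those same regions in every arm. The control exposes background gain without preventing it, and strong rescue remains evident above it. To ask whether a candidate needs endogenous DNMT3A, retest it in Dnmt3a-null cells.

One possible explanation is that culture sustains high DNMT3A expression, as it does in wild-type progenitors, and the enzyme remethylates these regions. Alternatively, lineage depletion and culture may enrich cells that were already more methylated. The matched control works under either explanation, provided the transgene does not alter that selection.

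To size the drift in your system, compare several affected regions in day-14 empty-vector cells with fresh whole marrow from mutant and wild-type mice. Plan sample size around the remaining gap between empty vector and wild type.

The drift occurs in non-leukemic mouse marrow transduced with MSCV-IRES-GFP vectors and grown for 14 days with IL-3, SCF, FLT3L and TPO. Dnmt3a/Dnmt3b double-knockout cultures also gain some methylation, possibly from cells that escaped deletion. Drift is untested in Dnmt3a+/− cells, human cells, leukemia, other media and other durations, so treat the baseline there as something to measure.

By default, include a time-matched empty-vector arm in every rescue experiment, keep fresh marrow as a reference, and credit the transgene only with the gain above empty vector.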